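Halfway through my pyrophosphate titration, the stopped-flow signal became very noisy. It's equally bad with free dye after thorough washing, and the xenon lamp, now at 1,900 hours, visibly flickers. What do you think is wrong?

The lamp is almost certainly failing. Visible flicker suggests an unstable arc, 1,900 hours is near or beyond the rated life of most xenon lamps, and noisy free dye clears your reaction chemistry.

1. Switch it off and let it cool completely, because old xenon lamps can burst.
2. Replace it following the manual, wearing a face shield and gloves, and keep fingers off the quartz.
3. Warm it up for 30 minutes, align it, reset the hour counter and retest with free dye.

If a new lamp also flickers, have the power supply and connections checked.

When you resume, reset the detector voltage and repeat two earlier PPi concentrations, including the last good one. Rates should agree, but amplitudes may shift, so rerun the series if you're fitting those.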